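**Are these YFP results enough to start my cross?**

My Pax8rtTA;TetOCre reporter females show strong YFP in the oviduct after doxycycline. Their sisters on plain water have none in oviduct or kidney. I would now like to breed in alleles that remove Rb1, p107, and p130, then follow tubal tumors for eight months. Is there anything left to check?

**Best answer:** Checking only Pax8-expressing organs is customary, but it misses recombination elsewhere. This driver recombines in thymic epithelium without doxycycline despite a clean oviduct, and RB family loss there can enlarge the thymus until breathing fails. Choose tissues by where your mutation could do damage, too. Section thymi, especially from never-treated reporters, co-stain for EpCAM, and divide YFP-positive epithelial cells by total epithelial cells. Documentation is limited, so check your own stock. If you see labeling, pilot the real genotype with and without doxycycline before committing to eight months.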